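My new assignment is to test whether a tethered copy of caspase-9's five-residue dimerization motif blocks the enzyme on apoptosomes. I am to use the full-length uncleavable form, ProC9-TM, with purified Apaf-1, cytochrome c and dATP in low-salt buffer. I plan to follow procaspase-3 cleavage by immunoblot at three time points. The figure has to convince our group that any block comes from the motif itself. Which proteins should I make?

The usual control would be a tail carrying F404D, and its flaw is that it inhibits this form of the enzyme completely. In the native motif, F404D disrupts self-association and abolishes activity. In a tail, it leaves ProC9-TM on apoptosomes just as dead as the native tail does. I would have two sets of lanes without product, and the group might conclude that any fusion ruins the enzyme.

The mutant tail may still bind the intact motif, or its aspartate may act through a separate charge effect. I don't need to settle that to choose a control. Nor can I count on ProC9-TM outcompeting the tail because it dimerizes more readily than cleaved caspase-9. It is the cleaved form that the mutant tail spares.

What I need is a scrambled tail. On purified apoptosomes, that leaves 100 nM ProC9-TM cleaving procaspase-3 as well as the unfused enzyme does. My steps are these.

1. I will attach the native motif to the C terminus through a flexible six-residue glycine-serine linker.
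2. I will make the control with the same linker and the same five residues in shuffled order. I must shuffle the native motif, so that the composition stays identical.
3. I will purify both fusions and unfused ProC9-TM, and measure their concentrations.
4. I will run all three at 100 nM, sharing one apoptosome preparation, buffer and substrate stock, and blot matching time points together.
5. I will require that the native tail inhibits and that my scramble tracks the unfused enzyme. Together, these show that the block depends on sequence.
6. I will repeat that comparison if I switch the caspase form, activator or buffer.

Today I will order the unfused, native-tail and scrambled-tail constructs.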